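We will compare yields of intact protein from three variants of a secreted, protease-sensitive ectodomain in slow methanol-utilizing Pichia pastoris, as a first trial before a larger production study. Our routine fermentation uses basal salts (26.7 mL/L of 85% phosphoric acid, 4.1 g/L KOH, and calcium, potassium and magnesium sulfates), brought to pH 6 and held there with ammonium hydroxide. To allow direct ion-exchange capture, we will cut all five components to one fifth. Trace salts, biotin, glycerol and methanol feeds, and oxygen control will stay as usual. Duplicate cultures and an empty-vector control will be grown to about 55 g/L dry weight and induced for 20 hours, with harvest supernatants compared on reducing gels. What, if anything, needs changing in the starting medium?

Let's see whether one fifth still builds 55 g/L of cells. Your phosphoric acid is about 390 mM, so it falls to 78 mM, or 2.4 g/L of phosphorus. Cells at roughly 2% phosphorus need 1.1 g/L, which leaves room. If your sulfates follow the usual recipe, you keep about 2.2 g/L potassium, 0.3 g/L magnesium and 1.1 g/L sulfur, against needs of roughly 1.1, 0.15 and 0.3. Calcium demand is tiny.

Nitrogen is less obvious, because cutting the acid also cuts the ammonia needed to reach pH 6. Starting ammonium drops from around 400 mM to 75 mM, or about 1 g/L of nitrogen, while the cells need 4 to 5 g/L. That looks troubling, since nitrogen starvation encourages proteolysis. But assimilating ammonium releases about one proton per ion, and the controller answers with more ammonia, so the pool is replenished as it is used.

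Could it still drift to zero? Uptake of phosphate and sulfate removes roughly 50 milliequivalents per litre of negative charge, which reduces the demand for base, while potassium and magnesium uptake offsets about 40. Those figures nearly cancel, but both rest on assumed cell compositions, and they describe the whole run rather than its worst hour. Your routine medium has hundreds of millimolar to absorb any error. The real issue is whether 75 mM protects a fragile protein as well as it supports growth, and no sum of mine can establish that.

Experiment supplies what the arithmetic cannot. Fermentations at this salt strength are liable to a sudden wave of proteolysis that can leave no product at all, and supplementing the medium with ammonium chloride can cure it. This rests on limited, informal observations, with nitrogen shortage a plausible explanation only. Even so, I would accept some extra salt to avoid ranking three variants from blank lanes.

Make the one-fifth salts with 5 g/L ammonium chloride, present before inoculation, and hold pH 6 with ammonium hydroxide as before. Starting ammonium will then be near 170 mM. To see whether that suffices for your ectodomain, compare early and mid-induction supernatants with the 20-hour sample, looking for a fall in the full-length band. Expect a more conductive harvest, which may need diluting for the ion-exchange step.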